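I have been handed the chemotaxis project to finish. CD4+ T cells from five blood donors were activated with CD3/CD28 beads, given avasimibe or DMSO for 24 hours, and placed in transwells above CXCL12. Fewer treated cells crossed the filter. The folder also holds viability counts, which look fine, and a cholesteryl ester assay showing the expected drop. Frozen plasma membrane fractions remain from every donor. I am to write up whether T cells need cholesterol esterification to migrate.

What catches my eye is that avasimibe is our only way of blocking SOAT. In activated human CD4+ cells it also suppresses glucosylceramide synthase (GCS), raising plasma membrane ceramide and lowering hexosylceramide roughly as much as the GCS inhibitor D-PDMP. Our ester assay cannot tell me which enzyme matters. The evidence for this side effect is thin and does not cover migration, so I need to check it here.

I will measure both lipids in the frozen fractions and divide each donor's treated hexosylceramide/ceramide ratio by their DMSO ratio. Values consistently under one would suggest reduced GCS activity, even with flat ceramide.

Then I will rerun the transwells with DMSO, avasimibe, pactimibe and eliglustat side by side. Pactimibe blocks SOAT while sparing GCS, and I need a non-toxic dose matching avasimibe's ester depletion. Eliglustat blocks GCS selectively, whereas D-PDMP has too many other effects to settle this.

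If only eliglustat copies avasimibe, I favour GCS. If only pactimibe does, with sphingolipids unchanged, I favour SOAT. If both do, both may contribute. For now, my draft will say "avasimibe reduces migration" and name GCS as a possible cause.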